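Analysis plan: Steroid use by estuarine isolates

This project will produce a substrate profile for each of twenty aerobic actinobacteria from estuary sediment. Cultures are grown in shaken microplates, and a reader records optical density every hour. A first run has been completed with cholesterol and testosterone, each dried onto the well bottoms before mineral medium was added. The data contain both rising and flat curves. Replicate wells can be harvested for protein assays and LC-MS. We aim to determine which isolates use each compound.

Primary decision rule. No isolate–steroid pair will be classed as negative until it has been tested without carrier, with methyl-β-cyclodextrin and with tyloxapol. The first run covers only one of these conditions, so its flat curves remain unresolved. A pair may respond to just one carrier, and we will not infer its needs from aqueous solubility or from the isolate's curve on the other steroid. A reproducible positive in any condition will decide the call. We will not average across conditions, which could bury that positive.

Follow-up plates. We will first establish each isolate's carrier tolerance on a known growth substrate, starting at 0.5–1.5% cyclodextrin and 0.05–0.5% tyloxapol. Unresolved pairs will then receive each carrier separately, with 0.5–1 mM steroid. Every condition will have matching inoculated wells lacking steroid and cell-free wells containing it.

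Calculations. Steroid particles scatter light, so optical density will serve only as a guide. Net growth will be protein in steroid wells minus protein in matched steroid-free wells. We will extract entire wells, including cells and residue, and compute fractional removal as 1 − (steroid in inoculated wells ÷ steroid in cell-free wells). The LC-MS data will also be searched for metabolites.

Secondary test. Pairs that remain negative will be repeated under all three delivery conditions with an additional substrate that supports the isolate. Genome predictions will not be used to exclude pairs.

Classification. Sole-carbon use will require net growth together with removal in the absence of added substrate. Complete removal without demonstrated growth on the steroid and transformation to accumulating metabolites will be separate categories. Negatives will read "not detected," and every entry will list its conditions.

Uncertainty. Existing evidence is too limited to predict how many calls will change. We will report which of our pairs depended on a carrier, without attributing that dependence to a particular mechanism.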